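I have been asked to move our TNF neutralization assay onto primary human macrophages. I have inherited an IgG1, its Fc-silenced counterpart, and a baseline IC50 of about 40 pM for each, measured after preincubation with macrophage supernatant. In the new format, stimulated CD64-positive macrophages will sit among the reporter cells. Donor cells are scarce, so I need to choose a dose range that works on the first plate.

My baseline numbers arose from antibody binding a fixed pool of TNF before any reporter saw it. The new numbers will come from antibody competing with nearby receptors for TNF that keeps arriving. That is probably a harder job, even if I match the bulk TNF concentration.

If I centered the silenced curve on 40 pM and the wild-type curve lower, I could be tenfold too low on both. Capture on CD64 should only compensate for the harder conditions. I will therefore pencil in 40 pM for the wild type and 200-800 pM for the silenced version.

A hundred times my highest estimate is 80 nM, so I will run twelve threefold dilutions from there, adding antibody with the stimulus. I will read at the peak of an antibody-free time course, check both plateaus, and divide each fitted IC50 by its own baseline.

I am borrowing this expectation from IL-23 and one cell line, so it may not transfer. If anchoring matters here, blocking CD64 should push the wild type toward the silenced value.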